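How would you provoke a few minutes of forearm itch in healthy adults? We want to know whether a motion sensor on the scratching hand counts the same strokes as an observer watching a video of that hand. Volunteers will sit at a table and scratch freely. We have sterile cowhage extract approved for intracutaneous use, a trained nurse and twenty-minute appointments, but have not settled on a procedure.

You would be using a familiar stimulus by a less familiar route, which can recruit additional nerves and change the response. Cowhage is nearly flare-free on spicules, yet its injected extract gives a broad flare and more pain, probably by reaching deeper mechano-insensitive C-fibres. Anyone needing injected itch without flare should choose β-alanine or low-dose BAM8-22.

For that to mislead you, though, your answer would have to depend on skin perfusion or on which fibres fire. You are comparing two counts of the same hand movements. A stroke is the same event for sensor and observer, however red the other arm becomes.

Use the extract that you have. Ask the nurse to inject 50 µL at your approved concentration, record about six minutes with sensor and video synchronised, and compare the counts.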